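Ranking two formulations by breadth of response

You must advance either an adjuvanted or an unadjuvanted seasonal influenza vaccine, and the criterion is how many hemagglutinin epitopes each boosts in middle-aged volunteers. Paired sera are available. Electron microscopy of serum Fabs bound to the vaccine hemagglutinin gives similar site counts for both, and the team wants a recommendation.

Possible cause: The tie may reflect undercounting. Recalled antibodies can bind the vaccine strain too weakly to survive purification as Fabs, yet remain visible on older strains.

Action: Before ranking, map pre- and post-vaccination Fabs separately on the vaccine hemagglutinin and on hemagglutinins the volunteers probably encountered earlier. Use the same panel for both formulations. Compare time points within each antigen, and count each site once if it appeared or increased on any.

Check: Evidence for such misses is limited, so confirm added sites by competition assays on paired sera.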